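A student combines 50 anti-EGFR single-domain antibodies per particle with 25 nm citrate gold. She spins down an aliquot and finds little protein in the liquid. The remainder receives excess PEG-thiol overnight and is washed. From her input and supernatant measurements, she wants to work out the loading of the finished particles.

Most people would subtract unbound protein from input. However, that measurement precedes backfilling, so the full balance is:

Final loading = input − initially unbound − subsequently released.

Thiol probably displaces adsorbed protein, so the last term can consume virtually everything, even below saturation. Shrink it by first attaching orthopyridyl disulfide-PEG-succinimidyl valerate (20 linkers per protein). With this sulfur tether, expect roughly 50 × ½ = 25 per particle.

Because outcomes vary between groups, verify both versions: strip with DTT and hot SDS, quantify by gel, and divide protein moles by particle moles.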